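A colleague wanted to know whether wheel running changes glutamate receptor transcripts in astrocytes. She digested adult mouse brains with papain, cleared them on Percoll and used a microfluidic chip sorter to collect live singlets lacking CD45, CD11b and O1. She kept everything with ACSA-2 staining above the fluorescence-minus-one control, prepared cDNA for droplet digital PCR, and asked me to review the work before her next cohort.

Her exclusions should stay, but her collection gate is too wide. It includes ACSA-2-intermediate events, which bring in both neuronal and endothelial RNA. Few adult neurons survive digestion, yet fragments without nuclei can pass as live singlets. Digital PCR counts their transcripts just as sequencing would, so a receptor change could be wrongly credited to astrocytes.

For the next cohort, she should gate the high and intermediate populations separately, use their different forward and side scatter profiles to place the boundary, and collect only the high one. Both contaminating signals should then be very low.

The supporting evidence is limited, and dim astrocytes may be lost. She should therefore first compare high-only, combined and unsorted material by qPCR for Aldh1l1, Snap25, Syt1, Pecam1 and Tie1, tightening the gate if the last four persist.

For each existing sample, she should divide intermediate events by all collected events. If that fraction follows running status or contaminant markers, any receptor difference needs independent confirmation, such as in situ hybridization.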